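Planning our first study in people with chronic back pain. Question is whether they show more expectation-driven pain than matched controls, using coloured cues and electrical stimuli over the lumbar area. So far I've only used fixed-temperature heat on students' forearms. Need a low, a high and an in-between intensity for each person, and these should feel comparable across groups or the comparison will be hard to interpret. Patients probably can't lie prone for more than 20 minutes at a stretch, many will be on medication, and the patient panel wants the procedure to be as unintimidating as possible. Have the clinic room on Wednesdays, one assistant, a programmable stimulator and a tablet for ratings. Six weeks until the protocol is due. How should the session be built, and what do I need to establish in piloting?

I'd match perceived intensity individually and test everyone seated, leaning onto a pillow, for about an hour.

1. Screen for implanted devices, pregnancy and numbness at the site. Keep medication stable, recording doses, timing and current back pain.

2. Demonstrate on the forearm and provide a stop button, then place both electrodes on one side of the lower back.

3. Starting around 0.5 mA with 2 ms pulses, ascend in small steps twice to find ratings of 2, 4 and 6 out of 10, where 1 is just painful. Verify these in random order, under computer control.

4. Condition with 15 low and 15 high cued trials, about 12 seconds apart.

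5. Run three 16-trial blocks with movement breaks, half reinforced and half at medium intensity, split equally between cues. Collect expectancy and pain ratings. Your outcome is the group difference in cue effect on medium trials.

Pilot on colleagues, then about five patients and five controls, checking ethics cover now. Establish that the posture is tolerable, levels stay distinct and drift less than about a point, cues change expectations, and nobody spots the medium level. If lumbar stimulation causes twitching or flares, move to the forearm.

Alternate patients and controls on Wednesdays, and report each group's currents and experienced low-to-high gap, since a bigger gap can mimic stronger expectation effects.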